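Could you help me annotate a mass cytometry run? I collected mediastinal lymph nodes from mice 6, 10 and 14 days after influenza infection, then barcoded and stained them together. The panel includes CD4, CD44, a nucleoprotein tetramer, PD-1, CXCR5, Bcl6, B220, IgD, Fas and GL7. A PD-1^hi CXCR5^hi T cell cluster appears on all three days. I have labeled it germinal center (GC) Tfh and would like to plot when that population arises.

Assign that label separately for each day, requiring both high Bcl6 intensity and existing GCs. This surface phenotype appears before GCs do, with Bcl6 only at the level of intermediate PD-1+ CXCR5+ cells, so one cluster can span two stages.

Using fixed gates and untransformed mean Bcl6 counts, calculate (high − naive)/(intermediate − naive). Expect about 1 on day 6 and far more by day 14. Write "GC-Tfh" only where it clearly exceeds 1 and Fas+ GL7+ IgD-negative B cells have accumulated. Findings differ between labs, so confirm your timing on node sections.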